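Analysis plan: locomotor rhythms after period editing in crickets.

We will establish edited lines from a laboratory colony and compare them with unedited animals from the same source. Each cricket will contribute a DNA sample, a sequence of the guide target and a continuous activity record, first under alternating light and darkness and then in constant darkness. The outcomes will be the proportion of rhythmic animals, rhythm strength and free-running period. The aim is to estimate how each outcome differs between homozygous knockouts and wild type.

Two intact copies of period will be verified in founder parents, outcross mates and controls before breeding begins. One nominally wild-type, white-eyed Gryllus bimaculatus colony carries a null deletion of this gene, though its frequency and wider distribution are not established. Homozygotes give no exon 2 or 3 product, while heterozygotes should yield wild-type sequence. Relying on target sequence could therefore leave nulls in the control stock, reducing our estimate, and cause edit-over-deletion animals to be scored as homozygous edits.

Sequence alone will be accepted at the target for uninjected animals showing two alleles there. It will also be accepted for unedited animals whose own records, or those of both parents, verify intact sequence and normal copy number across the gene. Multiple sequences from an injected animal will not qualify, because they may reflect mosaicism.

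All other candidates will undergo PCR for exons 2 and 3 and the retained exon 1. Failure of either an unlinked control amplicon or known wild-type DNA will trigger a new extraction or PCR. Failure of exons 2 and 3 with working controls will lead to separate housing, followed by confirmation with amplicons along the gene and sequencing of head cDNA amplified between exons 1 and 16.

Heterozygotes escape that screen and will be sought by replicate quantitative PCR of leg DNA. We will calculate R as the ratio of exon 2 to a single-copy autosomal reference, divided by that ratio in an uninjected calibrator with two exon 2 alleles. Since accuracy in this setting is not established, we will first validate the assay locally with samples of known copy number. Animals with R near 1 will be retained, and ambiguous values will be repeated. Values near 0.5 or zero will be retested at exon 3 to exclude primer mismatch, and confirmed cases will be excluded. R will be treated as evidence about the tested exons only, and not about the cause of abnormal behavior.

If a deletion is present, our first attempt at removing it will be to breed exclusively from animals with two intact copies. We will recheck copy number in their offspring and all apparent edited homozygotes before assigning comparison groups.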